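Tracing a Listeria strain through a food plant means picking out its relatives from many isolates, often by PCR for a lineage marker. I have been reading that nearly identical members of one clone can lack the marker gene, probably through deletion by mobile elements. Throwing away the negatives then loses real matches, even though the reference isolate tests positive.

What I take from this is that a control vouches only for the variant it contains.

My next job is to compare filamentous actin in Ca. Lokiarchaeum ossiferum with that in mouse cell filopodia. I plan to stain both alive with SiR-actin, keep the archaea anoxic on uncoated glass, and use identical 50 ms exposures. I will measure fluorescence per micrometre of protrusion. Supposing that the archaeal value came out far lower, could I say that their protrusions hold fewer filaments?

I would be reading two variants with one detector and assuming that it responds equally to both. Wherever that assumption fails, a difference in kind looks like a difference in amount. My mouse cells are the reference isolate, SiR-actin is the PCR, and archaeal actin is the relative that tests negative. I would underestimate its filaments by an unknown factor. Unlike the Listeria marker, though, nothing here has been deleted. The actin probably just binds this probe poorly, so another probe can reveal it.

I could not have guessed which one from eukaryotic performance. SiR-actin and FastAct_X barely stain Lokiarchaeum, yet original FastAct labels its bodies and moving protrusions. I will use SPY650-FastAct at 1:1,000, wait at least three hours, and describe where the actin lies without comparing brightness between species. Since the stain appears to halve protrusion growth speed, any rates I quote will come from unstained cells.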